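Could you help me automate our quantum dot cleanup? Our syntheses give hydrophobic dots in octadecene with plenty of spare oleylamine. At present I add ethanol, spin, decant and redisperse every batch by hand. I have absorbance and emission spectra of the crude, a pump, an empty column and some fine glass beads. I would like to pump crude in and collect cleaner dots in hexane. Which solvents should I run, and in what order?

The usual approach is to precipitate with ethanol on the column, but the resulting clumps do not stick to beads on their own. Load with methanol instead, using nonporous, octadecyl-silanized beads. Because methanol and octadecene stay separate, the oil coats the beads and holds your dots there. Confirm this first by shaking a little of each together under ultraviolet light: the beads should glow. After capture, wash with methanol. Only then apply ethanol, the stronger extractant, keeping it brief so the dots stay put. Finally, release them with hexane.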